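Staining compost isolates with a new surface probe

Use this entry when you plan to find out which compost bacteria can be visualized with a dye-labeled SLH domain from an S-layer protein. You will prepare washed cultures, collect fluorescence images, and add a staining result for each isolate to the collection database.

1. Stain each isolate with and without 10 mM EDTA. Treatment hides binding of the LysBT1 SLH domain to E. coli BL21(DE3) and Geobacillus stearothermophilus, and might do so with your probe.
2. Match exposures and include dye-only and source-organism controls, so that dark cells are interpretable.
3. Record losses without assigning a cause. Stripped ligands and loss of possibly nonspecific cation bridges are both unproven explanations.
4. Log an isolate as stained if either portion labels, and redo any EDTA-only negative using untreated cells.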